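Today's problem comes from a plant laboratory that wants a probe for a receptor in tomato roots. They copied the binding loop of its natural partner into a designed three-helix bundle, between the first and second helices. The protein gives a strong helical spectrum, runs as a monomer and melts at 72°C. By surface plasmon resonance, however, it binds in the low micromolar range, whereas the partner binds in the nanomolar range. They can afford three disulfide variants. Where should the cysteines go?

Notice that none of their quality checks reports how the helices sit against each other. A bundle can be helical, monomeric and heat resistant while its helices are splayed. Helices are stiff, so think of a pair of tongs: holding the tips also sets the angle at the hinge. A disulfide far from the loop can therefore tighten binding more than tenfold and beat one beside it. Spend all three variants near the loop, and you will never find out.

So search the entire model for interhelical pairs with Cβ atoms 3.5–4.5 Å apart and χ3 near ±90°, sparing receptor contacts and residues that shape the loop. Take one pair joining the far ends of helices one and two, one near the graft junctions, and one tying the loop to helix three. Measure all three beside the parent, exclude disulfide-linked dimers, and choose by KD and off-rate. Melting temperature cannot make that choice for you.

I should add that the evidence is thin and the mechanism is inferred. The distant pair may lose, but it deserves one of the three places.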